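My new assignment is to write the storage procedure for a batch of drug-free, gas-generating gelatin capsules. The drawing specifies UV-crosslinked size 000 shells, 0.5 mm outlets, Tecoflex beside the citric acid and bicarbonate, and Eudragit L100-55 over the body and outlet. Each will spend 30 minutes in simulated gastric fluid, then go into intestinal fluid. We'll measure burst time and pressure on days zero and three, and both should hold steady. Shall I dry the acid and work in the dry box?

Drying does have a price in some capsules. With lacquer and no enteric layer, dried acid slows the pressure rise and takes away over half the burst pressure. Extra soaking of the outlet is the likely reason, though failure under a long-held load hasn't been excluded.

This drawing, though, already has the enteric layer, and the protocol already has the half hour in gastric fluid. Together those lift burst pressure by a factor of two to three, and the Tecoflex lifts it further. In that configuration, pressure is recovered and lasts three days with dried acid, whichever explanation is correct. Leaving the acid undried would just let the timing drift. The ordinary plan is the right one, so here is my procedure.

1. I'll give the acid three nights under vacuum at 55 °C, followed by a week in a desiccator.

2. I'll apply the specified Tecoflex in place of lacquer next to the powder, as six coats of 2.2% w/w solution and three of 7.5%.

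3. With the box at 15–19% relative humidity, I'll load 191 mg of acid and 228 mg of bicarbonate per shell.

4. I'll cover each body and outlet three times with 7% w/w Eudragit, aiming for about 13 mg overall.

5. I'll seal the capsules in foil inside the box and shelve them at room temperature. Desiccant sachets stay out because they embrittle the shells.

6. At both time points, I'll keep the gastric stage to its scheduled 30 minutes, as stretching it toward an hour risks shell rupture. After transfer, I'll record the time and height of each peak.

I'll put a three-day limit on the label, since longer stability isn't established. Within that window, I'm going ahead with dried acid and dry air.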